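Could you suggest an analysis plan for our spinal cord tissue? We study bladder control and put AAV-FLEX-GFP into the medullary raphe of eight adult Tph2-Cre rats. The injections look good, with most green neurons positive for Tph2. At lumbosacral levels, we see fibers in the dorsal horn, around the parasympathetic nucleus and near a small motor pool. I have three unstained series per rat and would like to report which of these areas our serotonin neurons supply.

A map drawn straight from GFP could credit serotonin neurons with their neighbors' axons. FLEX vectors can express without Cre, and non-serotonergic cells in this part of the medulla also project to the cord. Your Tph2 count cannot tell you which cells supply that motor pool, so identify the fibers where they end.

Start by developing one series for GFP with nickel-enhanced DAB. Mark areas with twisting, beaded axons as candidates, and treat straight, smooth fibers as passing through.

Next, triple-label the neighboring series, including the medulla. Use PBS containing 0.2% gelatin and 0.25% Triton, with chicken anti-GFP at 1:1,000 and both goat anti-serotonin transporter and rabbit anti-serotonin at 1:5,000. Allow 48 hours at 4°C, then two hours at room temperature in spectrally separate donkey secondaries at 1:200. These are mouse brain conditions, so adjust them on spare cord until fine serotonin fibers stand out.

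Spend most of your effort at the confocal. Take stacks in all three areas with a 63×/1.4 lens and the pinhole at one Airy unit. Step through each green axon and ask whether serotonin or its transporter stays with it. The cord is so rich in serotonin fibers that chance crossings will look persuasive in a flattened image.

Then trace the axons and express the colabeled length as a fraction of all GFP length, keeping rats and areas separate. Claim only the areas you have verified. Call the remaining fibers unconfirmed, and check that GFP-negative serotonin axons beside them stained at that depth.

Lastly, describe the source from the positions of the green somata, since virus spreads, and inspect the same spinal levels in Cre-negative rats given your stock. I can't offer a reliable leak rate for descending rat pathways, so let your own measurements supply it.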